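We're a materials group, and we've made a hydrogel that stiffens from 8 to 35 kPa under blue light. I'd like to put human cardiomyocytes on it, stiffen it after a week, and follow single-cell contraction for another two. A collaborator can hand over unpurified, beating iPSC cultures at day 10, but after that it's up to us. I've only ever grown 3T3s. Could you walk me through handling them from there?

I'd purify them, then seed gels around day 17. Feed RPMI/B27 with insulin every two days. On days 12 to 16, use glucose-free RPMI/B27 with 4 mM sodium DL-lactate, then keep them in it, including on the gels. Unlike 3T3s, they barely divide.

Dissociate with 10x TrypLE for about 10 minutes, pipette gently and spin at 200 g. Seed around 5,000 cells/cm² on covalently attached laminin or Matrigel, including 10% KnockOut Serum Replacement and 10 µM Y-27632 overnight. Beating should resume within three days.

Singles returned to glucose can fade over three weeks, especially on stiff gels. Staying in lactate doesn't help in every lab, so pilot both for the full duration, with fatty acid maturation medium or conditioned medium from dense cultures as fallbacks. Track over three times the cells you'll need.

Image at 37°C, paced at 1 Hz, with embedded beads for traction. Include unstiffened gels and illuminated, nonresponsive gels, and stiffen in Tyrode's, since blue light makes medium toxic.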